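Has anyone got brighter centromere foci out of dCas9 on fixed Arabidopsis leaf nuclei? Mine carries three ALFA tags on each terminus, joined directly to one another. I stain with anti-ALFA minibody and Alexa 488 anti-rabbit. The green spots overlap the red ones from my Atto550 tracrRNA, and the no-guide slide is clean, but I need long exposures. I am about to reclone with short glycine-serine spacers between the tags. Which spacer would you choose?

Your new construct would still have six tags in total, and that count is what limits you. Short spacers make no measurable difference. Use the recloning to put six tags on each terminus, which should roughly double your signal, since minibody plus secondary staining scales almost proportionally between three and twelve tags. Five-residue spacers are fine to include. Resist going to twelve per terminus, where labelling fades and background climbs. This layout has had little testing, so compare old and new proteins at matched concentrations, dividing background-subtracted green by background-subtracted red.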